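A biochemist would naturally assume that two proteins which bind will travel together through a size-sorting column. But partners held by opposite charges can separate even in conventional low-salt buffer. Salt weakens their attraction while the column dilutes them, and they emerge looking like strangers.

A cell biologist might equally assume that falling harvests mean that cultured heart tissue is spent. In serum-free medium, however, the harvesting enzyme probably strips away the coating that new cells need to grip. In each case, something undone by the method is mistaken for something lacking in nature.

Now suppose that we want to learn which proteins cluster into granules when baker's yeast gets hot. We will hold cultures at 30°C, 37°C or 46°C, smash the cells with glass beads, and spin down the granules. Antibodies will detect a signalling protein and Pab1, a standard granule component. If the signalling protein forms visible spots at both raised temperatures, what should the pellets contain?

Once again, the evidence must survive a separation, which favours whatever clings hardest. Smashing and spinning stand in for the column or enzyme, and the signalling protein is what may be dislodged. It should pellet after severe heat, which builds sturdy granules, but may not after mild heat, probably because it is held more loosely. Pab1 can appear in both, making a difference in durability resemble selective recruitment.

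Neither lowering salt nor replacing lost material is the known remedy here. Instead, chemically link neighbouring proteins while the cells are intact. After heating, give half of each culture 1% formaldehyde for an hour on ice, then stop the reaction with 0.1 M glycine. Evidence for this recipe is still slim, and fixative can trap bystanders, so run the untreated halves alongside and require enrichment over equally fixed 30°C cells.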